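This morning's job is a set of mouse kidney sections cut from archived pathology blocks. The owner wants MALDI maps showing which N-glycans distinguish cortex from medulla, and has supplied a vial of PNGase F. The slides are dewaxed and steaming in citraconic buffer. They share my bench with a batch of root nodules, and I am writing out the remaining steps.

A hasty map could understate the kidney glycans if I copied my nodule routine. Plant sections get formalin and paraffin, then dry straight from acidic retrieval, because rinsing removes the acidity that PNGase H+ needs. This vial is PNGase F, which prefers neutral to mildly alkaline conditions, so the usual water exchange is right. I will exchange, dry, spray enzyme, incubate in a humid chamber, add matrix and image. Labs report mixed results with these preparations, so I will confirm on-tissue glycan signal in one section first.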